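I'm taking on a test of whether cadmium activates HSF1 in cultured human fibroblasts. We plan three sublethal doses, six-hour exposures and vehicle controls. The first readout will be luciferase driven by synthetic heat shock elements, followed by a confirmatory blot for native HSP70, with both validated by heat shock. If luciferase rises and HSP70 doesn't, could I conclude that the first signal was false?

I'd be letting one assay overrule another under a condition for which neither had been qualified. A regulator reached by different routes may drive different subsets of its targets. Agreement under one stimulus therefore doesn't promise agreement under the next, and a failed confirmation may be the confirming assay's failure.

My blot would have earned its authority from heat alone. If it misses this exposure, I'd write off real activation as an artifact.

Budding yeast offers a warning. Among its strongly heat-induced Hsf1 reporters, a synthetic element driving lacZ can pick up peroxide but barely starvation, with tagged Hsp26 and Btn2 the other way round, probably because the stresses favor different promoters. Insisting on both would discard both responses. Labs don't all find this, and for fibroblasts I can only suspect it.

So I could call cadmium a candidate, and no more. I'll check both readouts and a second native target across doses and times, each against vehicle, and keep any that respond reproducibly. Then I'll mutate the elements in the luciferase promoter, which should remove the induction if HSF1 is responsible.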